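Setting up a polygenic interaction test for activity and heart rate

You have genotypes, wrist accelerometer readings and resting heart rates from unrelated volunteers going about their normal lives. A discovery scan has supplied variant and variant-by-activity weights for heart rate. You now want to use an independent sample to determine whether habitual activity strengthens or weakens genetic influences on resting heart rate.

The usual test multiplies the interaction score by measured activity, but it can detect an interaction that runs the opposite way. Activity is partly inherited. If heart rate modifies those genetic effects, the product contains heart rate and predicts it automatically. Robust standard errors address unequal variance and leave this bias in place.

To fix it, scan activity additively in the discovery data and compute its score, S_act, in the independent sample. Standardize the traits, S_act, the additive score S_add and the interaction score S_int. Then test β₄ in this equation:

heart rate = β₀ + β₁S_add + β₂(measured activity) + β₃S_int + β₄(S_int×S_act) + covariates + ε

Repeat both scans and the test with the traits interchanged, and correct for every pair and direction examined.

If S_act barely predicts activity, this remedy is unsuitable. If a signal vanishes after the substitution, report it as unresolved, since the score captures only part of activity. Validation comes largely from simulation, so check false positives and power in each direction by generating null and one-way interactions from your own genotypes.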